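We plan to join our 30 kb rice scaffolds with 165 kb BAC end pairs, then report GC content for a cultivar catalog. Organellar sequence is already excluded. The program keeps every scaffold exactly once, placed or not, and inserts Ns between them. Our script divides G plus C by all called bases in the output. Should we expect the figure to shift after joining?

Chloroplast DNA is the obvious threat to a composition estimate, but you have removed it.

Your links are several times longer than your pieces, and that arrangement tends to split neighbors among overlapping chains, each entering the others' sequence as gaps. With BACs reaching five or six scaffolds along, your total span may well be inflated. For gene order or chromosome lengths, you would first need intermediate joins, for instance from a close relative's draft.

To affect an answer, though, the error needs that answer to depend on position or gap length. Yours depends on neither. Every called base appears once however the scaffolds are chained, reversing a scaffold preserves its G plus C, and Ns never enter your denominator. Expect exactly the same GC content before and after. Run the BAC joining and your script as planned, and report the figure.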